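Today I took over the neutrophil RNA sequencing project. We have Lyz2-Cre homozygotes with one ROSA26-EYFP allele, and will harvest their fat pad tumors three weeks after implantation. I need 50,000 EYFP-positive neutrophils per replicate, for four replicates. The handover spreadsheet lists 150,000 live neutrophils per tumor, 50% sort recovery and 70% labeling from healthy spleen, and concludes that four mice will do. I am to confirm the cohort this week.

The fraction of neutrophils marked by Lyz2-Cre can be three to four times lower in a tumor than in healthy spleen. That makes 70% the entry I trust least, and having two Cre copies does not rescue it. I will start from 0.2, or 0.5 if we also collect monocytes, macrophages or CD11b+ dendritic cells.

Yield per mouse is live target cells × labeled fraction × sort recovery, so I get 150,000 × 0.2 × 0.5 = 15,000. Dividing 50,000 by 15,000 and rounding up gives four mice per replicate, or sixteen altogether. The original cohort might fill only one replicate.

Sixteen is provisional. My starting fractions rest on one tumor model with one reporter, and not every lab sees the same thing. I will run a pilot at three weeks, covering each genotype we intend to use, with a Cre-negative tumor bearer to define background. I will gate live CD45+ CD11b+ Ly6G+ cells before looking at EYFP, then put the measured fraction into the spreadsheet.

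Each pilot mouse will also supply blood and lung. I expect lung neutrophils to label better than those in the tumor. If alveolar macrophages are almost all yellow, I need not suspect a faulty cross.

I will sort both positive and negative neutrophils for genomic PCR across the stop cassette. The reason for low labeling is unsettled, and this will separate cells that never recombined from cells that fluoresce weakly. Any floxed gene we add later will need its own deletion assay, with reporter-positive cells compared between mice matched for Cre and reporter dosage. Should neutrophil numbers then shift, I would test for indirect effects by depletion or transfer.

Finally, I must ask whether we really want only labeled cells. They may be an unusual minority, so for a profile of all tumor neutrophils I will drop the EYFP gate.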